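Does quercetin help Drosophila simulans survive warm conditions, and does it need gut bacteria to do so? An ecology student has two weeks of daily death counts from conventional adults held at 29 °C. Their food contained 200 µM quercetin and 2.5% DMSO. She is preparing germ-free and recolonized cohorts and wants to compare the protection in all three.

The 2.5% DMSO stands out, because that much can kill germ-free adult flies that would tolerate it with their usual microbes. The evidence comes from a single strain, so her line needs its own check.

Daily deaths reflect a rate h = b + s − p + i, where b is background mortality, s is solvent harm, p is protection and i is any solvent interaction with quercetin. Subtracting the treated rate from the vehicle rate gives p − i. A large s empties the vials early and makes it unsafe to ignore i. Solvent-free food exposes s but cannot isolate p.

She should therefore minimize s from the outset. At 0.25% DMSO, she needs 200 µM / 0.0025 = 80 mM stock, fully dissolved before filtering, at 250 µL per 100 mL. She should pilot that vehicle for two weeks at 29 °C in germ-free flies of each sex, then run all three cohorts on it. Each needs vehicle and solvent-free controls, since restored bacteria do not ensure tolerance. If any pair diverges, she should repeat with less DMSO. Otherwise, she can compare the vehicle-minus-treated rates across cohorts.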